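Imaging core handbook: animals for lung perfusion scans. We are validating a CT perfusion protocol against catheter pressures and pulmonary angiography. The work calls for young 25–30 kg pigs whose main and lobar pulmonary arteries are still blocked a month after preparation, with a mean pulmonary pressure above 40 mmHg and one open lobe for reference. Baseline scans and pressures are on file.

Such pressures arise when large arteries stay plugged. Clot dissolves and beads lodge peripherally, so use long silk alone, without inducing drugs.

1. Cut sterile size 0 silk to 15 cm, because long strands lodge proximally and persist.
2. Flush 15–30 strands per session into one pulmonary artery with saline, singly, so you can stop promptly. Acute right ventricular failure can kill.
3. Treat left, right, then left at weekly intervals, sparing the right cranial lobe to carry redirected flow.
4. Catheterize four weeks later, expecting a mean near 50 mmHg. Evidence is limited, so confirm plugs angiographically.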